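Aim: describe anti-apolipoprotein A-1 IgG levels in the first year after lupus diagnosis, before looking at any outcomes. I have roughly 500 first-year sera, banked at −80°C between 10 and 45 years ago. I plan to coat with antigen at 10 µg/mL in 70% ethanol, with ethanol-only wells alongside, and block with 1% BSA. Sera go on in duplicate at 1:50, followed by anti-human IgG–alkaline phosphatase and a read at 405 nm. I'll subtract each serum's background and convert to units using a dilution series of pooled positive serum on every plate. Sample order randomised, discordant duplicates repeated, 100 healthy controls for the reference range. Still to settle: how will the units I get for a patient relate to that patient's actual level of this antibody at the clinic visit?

The main thing separating the clinic visit from my measurement is up to 45 years of storage. To distort the results, that would have to destroy a substantial share of IgG binding, but IgG is very stable in sealed serum at −80°C and tolerates a few thaws. Any drift should be small beside the differences between patients. The ethanol-only wells account for each serum's nonspecific sticking, and the pooled standard puts all plates on one scale. Within the range of that curve, a patient's units should therefore track their antibody level at the visit, as a relative measure of binding against the pool, with older and newer samples directly comparable.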